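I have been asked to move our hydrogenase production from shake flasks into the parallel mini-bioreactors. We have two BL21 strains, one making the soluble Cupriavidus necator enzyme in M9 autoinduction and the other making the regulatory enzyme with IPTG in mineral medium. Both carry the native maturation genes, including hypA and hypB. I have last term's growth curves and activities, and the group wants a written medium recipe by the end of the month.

Hydrogenase activity counts only those molecules that received nickel, a metal BL21 imports poorly. My recipe therefore depends on the nickel dose, and although one generous addition for both strains would be convenient, it could cost me activity.

The soluble enzyme in M9 autoinduction needs just 1 µM, even without a permease, and 25–100 µM does nothing or does harm. The IPTG-induced regulatory enzyme can keep improving up to 100 µM, even with a permease. Nobody knows why, so I cannot predict what either will need in our vessels.

I will run each strain at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, with three vessels per dose spread over successive runs. Within each strain, I will keep induction, harvest and lysis constant. The online biomass traces will show growth inhibition, but I also need activity per milligram of protein. Each recipe gets the lowest dose that reaches its own maximum.

I should remember that labs disagree here, and both starting values rest on sparse evidence. I will sign off only after seeing our curves.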